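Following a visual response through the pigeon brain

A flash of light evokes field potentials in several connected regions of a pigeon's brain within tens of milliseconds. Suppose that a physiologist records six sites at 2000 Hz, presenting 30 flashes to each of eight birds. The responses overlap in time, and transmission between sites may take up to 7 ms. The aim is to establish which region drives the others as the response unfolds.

Most analysts would first fit one time-varying model to all the flashes, using a General Linear Kalman Filter with adaptation constants around 0.02. This looks economical. However, covering 7 ms takes 14 lags, and with so many coefficients the rapidly adapting joint fit can absorb noise as connections. The true source may then be indistinguishable from other sites, although the model fits excellently.

The safer procedure keeps those settings but fits each flash separately. Transform each trial's lag matrices A_r(t) into A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/Fs), where Fs is the sampling rate. The influence of site j on site k is the squared partial directed coherence, |A_kj|² / Σ_m |A_km|². Averaging this over flashes and the chosen band suppresses chance links, although single-trial estimates peak later. The candidate driver is the site with the greatest summed outflow.

These settings are not established for birds. Check the result against known anatomy and latencies, bootstrap the driver's lead across animals, and vary the order and constants.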